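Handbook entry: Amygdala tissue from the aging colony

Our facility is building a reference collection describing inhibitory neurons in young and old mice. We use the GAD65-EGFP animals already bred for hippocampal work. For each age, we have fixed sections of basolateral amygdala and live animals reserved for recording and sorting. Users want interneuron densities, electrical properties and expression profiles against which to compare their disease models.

Establish each cell's class independently of its fluorescence before entering it in the collection. Although this line favors interneurons in hippocampus, about a third of its green cells in the basolateral amygdala appear to be principal neurons. Pooling them inflates densities and distorts reference values.

1. Stain sections from several mice at each age for CaMKII alongside interneuron markers. Inhibitory markers alone would let principal neurons pass as interneurons of unknown subtype. Where possible, confirm with Slc17a7 and Gad1 in situ hybridization.

2. Calculate p as green cells carrying the excitatory marker divided by green cells examined. Do this for each age, since the groups may differ.

3. Schedule at least N/(1 − p) green cells to obtain N interneurons. Until p is known, use 1.5N, so a request for 40 requires about 60.

4. Fill every recorded cell. Sparse spines and VGAT-positive boutons indicate an interneuron, whereas densely spiny, pyramidal-like dendrites and CaMKII indicate a principal neuron. Do not decide by size or firing, because CCK basket cells are also large and have fairly broad spikes.

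5. Classify sequenced cells by Slc17a7 versus Gad1, Gad2 and Slc32a1. Allow for roughly one third being glutamatergic, although dissociation and gating will shift this. A purer sort will retain them because they are themselves fluorescent.

6. Archive interneurons, principal neurons and unresolved cells separately. Repeat age comparisons with the unresolved cells included, so users know whether the conclusions depend on them.

7. Compare each dataset's excitatory share with the histology. A share near zero suggests misclassification or selective sampling.

The one-third figure is provisional because it rests on limited staining with a single antibody. Replace it with our own measurement, and validate other lines or regions separately.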